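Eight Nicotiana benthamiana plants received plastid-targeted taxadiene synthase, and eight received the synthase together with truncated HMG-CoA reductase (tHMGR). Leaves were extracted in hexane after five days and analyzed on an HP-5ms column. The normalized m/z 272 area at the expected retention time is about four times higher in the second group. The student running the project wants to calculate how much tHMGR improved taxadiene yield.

Start from what enters the integration window. Taxadiene contributes an area D. A host metabolite that tHMGR strongly raises contributes H, because it elutes about 0.1 minute earlier and shares m/z 272, 257, 122 and 107. Using 0 for synthase alone and 1 for the combination, the observed ratio is

R = (D₁ + H₁)/(D₀ + H₀).

If H₀ is negligible, R = D₁/D₀ + H₁/D₀. A ratio of four is therefore possible with taxadiene unchanged, and switching to another shared ion cannot remove the second term.

Two observations expose H. Leaves given only tHMGR have D = 0, so their peak shows the metabolite by itself. Full scans also reveal its distinguishing ions, 218, 203, 175 and 147, toward the front of the merged peak. Collect both.

Subtracting the tHMGR-only area would assume that the synthase leaves H unchanged. Instead, modify the temperature ramp or column until mixed tHMGR-only and synthase-only extracts separate. Verify the later taxadiene peak against a reference spectrum, and calculate D₁/D₀ directly. Without separation, the improvement remains undetermined.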